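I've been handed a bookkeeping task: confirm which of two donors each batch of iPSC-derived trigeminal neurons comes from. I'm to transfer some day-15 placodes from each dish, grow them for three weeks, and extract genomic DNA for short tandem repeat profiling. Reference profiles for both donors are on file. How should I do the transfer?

A small sample might seem limiting, but repeat profiling uses PCR and needs very little DNA.

Growing precursors apart from their neighbours can change what they become. Picked placodes lose CGRP, probably because a cue from the surrounding flat cells is missing. For a release assay, I would dissociate everything with Accutase and seed 200,000 cells/cm² on Matrigel with forskolin.

That switch may well happen in my samples, but it changes gene expression, and I'm reading inherited repeat lengths. Either kind of nociceptor will match the same donor.

I'll simply pick the placodes, using a fresh tip for each dish, grow them in labelled wells, extract the DNA and compare the profiles with the references.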